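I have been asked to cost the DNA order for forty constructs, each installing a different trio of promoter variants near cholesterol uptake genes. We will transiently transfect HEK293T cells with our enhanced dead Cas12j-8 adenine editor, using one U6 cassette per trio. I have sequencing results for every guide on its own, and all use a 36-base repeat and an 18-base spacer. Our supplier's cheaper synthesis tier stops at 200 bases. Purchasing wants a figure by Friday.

Those single-guide results arise from transcripts carrying one spacer each, so they cannot tell me what belongs between spacers. My instinct is to budget for tRNAs, since Cas12j needs a working RuvC site to cut up arrays in vitro. But in these cells the dead, enhanced editor handles three spacers separated only by repeats roughly as well as individual guides. Even a trailing HDV ribozyme appears dispensable.

So I will price three repeat-spacer units and a terminator: 3 × (36 + 18) + 7 = 169 bases. That leaves 31 for cloning ends. Two tRNAs would take us to about 310 and push all forty out of the cheaper tier.

Few spacer sets support this, so we should buy a few constructs first. I will compare each with its single guides and their three-plasmid mixture, at equal editor and total guide DNA. If the arrays match the mixtures within replicate scatter, we order the rest. I will quote forty short inserts, with a reserve for reordering spacers or adding processing elements wherever an array alone lags.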